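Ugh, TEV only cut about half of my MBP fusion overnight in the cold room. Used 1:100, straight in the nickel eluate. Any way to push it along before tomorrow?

Yes, add more TEV and warm it up. Bring it to about 1:20 by mass, add 1 mM fresh DTT and 0.5 mM EDTA, and give it 2 to 3 hours at room temperature before returning it to the cold room overnight. TEV is several times slower at 4 °C, so 1:100 often falls short. If your target is fragile, keep it cold and use 1:10. If it has disulfides, replace the DTT with 3 mM reduced and 0.3 mM oxidised glutathione, and skip the EDTA if it needs a metal.

The eluate may also be slowing things, since high imidazole, high salt and leached nickel can all hinder TEV. Dialyse during the digest against 50 mM Tris pH 8 and 150 mM NaCl with the same additives. Remove the EDTA and DTT before any reverse nickel step, unless your resin tolerates them.

Run a gel of samples taken now and after the warm spell. If the fusion band is shrinking, it should be largely gone by morning. If it hasn't moved, try a fresh TEV aliquot. If it still sticks at half, the remainder is probably soluble aggregate with a buried site, which would run in the void on SEC. In that case, purify what has cut, and add a few glycines or serines after the site if you reclone.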